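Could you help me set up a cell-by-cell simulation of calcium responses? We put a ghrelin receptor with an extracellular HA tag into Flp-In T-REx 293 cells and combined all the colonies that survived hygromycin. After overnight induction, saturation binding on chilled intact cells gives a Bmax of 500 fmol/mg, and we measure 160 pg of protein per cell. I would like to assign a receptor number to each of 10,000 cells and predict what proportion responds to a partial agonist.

The detail that matters is that you combined the colonies. A shared integration site and hygromycin resistance do not guarantee clone-like expression. Some receptors express evenly in such pools, while others range from undetectable to very high. Evidence on how often this happens is thin, so treat your distribution as unknown. Wrongly assuming uniformity would overcount the cells able to respond and undercount their receptors.

1. Fix the population mean at M = 0.602 × 500 × 160, or about 48,000 receptors per cell.

2. Measure the shape, which matters most. Stain chilled live cells with anti-HA after the same induction and run flow cytometry, setting the threshold with parental cells. If you image instead, count nuclei so that unstained cells are included.

3. Stain a permeabilised sample for total receptor, because surface-dim cells may hold plenty inside. Use the surface distribution for this model, since it matches your binding assay.

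4. Resample the background-corrected intensities, scaled to average M. Alternatively, give the negative fraction f zero receptors and the rest a mean m = M/(1 − f). If the positives look lognormal with coefficient of variation c, use σ² = ln(1 + c²) and μ = ln(m) − σ²/2. With half the cells negative, expressers would average 96,000.

5. Until you have staining, hold M fixed and run f = 0, 0.25 and 0.5 with c from 0.35 to 1.5. These values are only stress tests. Also try a small nonzero count for negatives, since undetectable receptor may still signal. If your conclusion changes, you need the measurement.

6. Confirm that the simulation reproduces M, the negative fraction and the upper tail. If possible, co-stain HA and a signalling readout, and compare positive and negative cells within each well.

If staining shows one tight positive peak, use a narrow distribution. If it does not and you need uniform cells, sorting the brightest tenth can help, but remeasure both Bmax and the distribution afterwards.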